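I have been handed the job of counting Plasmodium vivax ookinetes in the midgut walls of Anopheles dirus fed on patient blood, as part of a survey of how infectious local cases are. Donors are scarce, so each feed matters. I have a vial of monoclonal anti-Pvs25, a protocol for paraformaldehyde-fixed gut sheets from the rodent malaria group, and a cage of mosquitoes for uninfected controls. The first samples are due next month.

I need to know that this antibody sees fixed parasites. The falciparum antibody 32F71 apparently misses paraformaldehyde-fixed ookinetes, although mine may behave differently. If it fails, infectious donors will look negative and my uninfected controls will look perfect. I will split bloodmeal material with Giemsa-confirmed ookinetes and stain it unfixed and after the planned fixation. If fixation removes the signal, I will locate invading ookinetes in Giemsa-stained serial sections or validate another stain on sheets. I will also keep mosquitoes from every feed for later oocyst counts, to catch false blanks.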